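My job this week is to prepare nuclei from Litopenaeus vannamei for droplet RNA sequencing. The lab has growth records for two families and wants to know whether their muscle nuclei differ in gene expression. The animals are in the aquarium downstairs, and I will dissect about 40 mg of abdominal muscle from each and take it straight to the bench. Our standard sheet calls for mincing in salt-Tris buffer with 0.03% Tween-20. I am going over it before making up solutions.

Single-nucleus profiles come from nuclei that have been freed from their cells and captured in droplets, so something must open the cells. In frozen hepatopancreas, thawing in buffer does that, and added Tween can wreck the exposed nuclei. My tissue is freshly dissected muscle, whose nuclei will still be enclosed in fibres, so the detergent has work to do. I will keep the 0.03% Tween-20, mince on ice for five to ten minutes, then filter and wash as usual, checking a stained aliquot before loading.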